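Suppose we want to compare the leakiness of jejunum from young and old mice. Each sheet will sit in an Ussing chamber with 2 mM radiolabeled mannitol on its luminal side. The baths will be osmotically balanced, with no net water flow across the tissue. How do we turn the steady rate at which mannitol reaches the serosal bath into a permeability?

Write flux per unit area as J = PC + X, where P is passive permeability, C is donor concentration, and X covers carriers, voltage and water flow. For 2 mM phosphate in mouse jejunum, absorption exceeds reverse flux, so X cannot be dropped without comparing both directions at 0 mV. Mannitol, however, is an uncharged paracellular marker. No carrier or voltage favors its absorption, and here no water flow drags it along. Thus X is effectively zero. Measure the absorptive direction alone and compare the ages using P = J/C.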